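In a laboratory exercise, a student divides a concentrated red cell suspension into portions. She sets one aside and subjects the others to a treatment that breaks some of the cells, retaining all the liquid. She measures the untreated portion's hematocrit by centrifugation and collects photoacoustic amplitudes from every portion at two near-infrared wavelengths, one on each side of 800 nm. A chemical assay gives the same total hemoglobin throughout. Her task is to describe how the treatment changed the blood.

**Question 1. Should her photoacoustic hemoglobin values be equal, as the chemical values are?**

No. At high cell concentrations, conserving hemoglobin does not conserve near-infrared amplitude. The apparent value declines roughly in step with the fraction of cells broken, so it reflects the hematocrit of those still whole. Reading it as true concentration would suggest that hemoglobin had vanished, which her assay excludes. The explanation remains uncertain, although lysis lowers scattering and may thereby reduce the energy deposited near the surface.

**Question 2. How can she calculate what the treatment did?**

She must use readings taken in identical geometry, each divided by incident fluence and gain. With tabulated extinction coefficients, she solves these equations for a and b:

P1 = εHb(λ1)·a + εHbO2(λ1)·b

P2 = εHb(λ2)·a + εHbO2(λ2)·b

The sum T = a + b is apparent hemoglobin. If the untreated portion has sum T0 and hematocrit H0, a treated portion has lysed fraction 1 − T/T0 and intact hematocrit H0·T/T0. Thus a 15% fall in T suggests about 15% lysis. The untreated portion is indispensable, since blood that simply started with fewer cells would also give a low T.

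Oxygen saturation is b/T. Both amplitudes weaken together, so lysis typically raises this ratio by only a few points.

**Question 3. What must she do before trusting the numbers?**

She should prepare standards from 0 to 30% lysis by combining untreated blood with a completely lysed, clarified portion of it, confirming that clarification removed no hemoglobin. Fitting calculated against known lysis gives a curve for correcting her samples, whose larger estimates will tend to be too high.

She should also compare hematocrits with spun values, verify saturation independently and establish a detection limit from repeats. The method rests on limited work outside the body, and dilute samples or visible wavelengths would require fresh calibration.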